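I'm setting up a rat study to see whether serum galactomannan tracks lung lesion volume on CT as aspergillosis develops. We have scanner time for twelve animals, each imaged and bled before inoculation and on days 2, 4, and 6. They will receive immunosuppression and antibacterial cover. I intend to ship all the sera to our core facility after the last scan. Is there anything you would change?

Send the pre-inoculation sera ahead, and get the results before committing your twelve rats. An animal with persistently high background could read high at every lesion volume, obscuring the relationship you want. Subtracting its starting value is unreliable, especially near the assay ceiling, and dropping it afterward wastes both the animal and its scans.

This concern comes from limited evidence in rabbits and may not apply to your rats, so check one delivery first.

1. Assay during acclimatization. Fix an eligibility limit, beginning with an index of 0.5 and checking its suitability in uninfected rats.
2. Rebleed any positives and swap out those that stay positive. If a fraction p fail, budget for about 12/(1 − p) rats.
3. Test again within a day before inoculation, with same-day reporting, and only then assign scanner slots. If positives turn up, test the antibacterials, fluids, chow, and bedding.
4. Ship the later sera together, coded. Keep every rat that first turns positive after inoculation, since that rise is what you are studying.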